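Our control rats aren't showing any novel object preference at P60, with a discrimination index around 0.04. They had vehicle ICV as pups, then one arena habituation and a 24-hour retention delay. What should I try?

My best bet is too little habituation, compounded by a demanding delay. Rats still wary of the arena sample the objects poorly and remember little 24 hours later. Neonatal vehicle injections are an unlikely explanation.

I'd work through these in order:

1. The rats may be anxious. Handle them for five days, then give three daily 10-minute sessions in the empty arena under dim light, around 20 lux. Wall hugging and freezing in your videos would point here.
2. Sampling may be too brief for the delay. Allow 5 to 10 minutes with the identical pair and require at least 20 seconds of total exploration. A second sample session can strengthen 24-hour retention.
3. Object bias may be masking memory. If one object is more attractive, counterbalancing averages the index toward zero, so split your data by which object was novel. Choose distinct, similarly sized objects that naive rats explore equally, fix them down and clean them between trials.
4. Scoring may be diluting the preference. Novelty wears off quickly, so use the first two minutes, counting only nose-directed exploration within 2 cm and excluding sitting on the object.

Rescore your existing videos first, since that checks all four without more animals. Then run 10 to 12 controls with fuller habituation at a one-hour delay, and again at 24 hours a few days later with fresh objects. You're looking for an index of roughly 0.2 to 0.4, calculated as novel minus familiar time over total time, and reliably above zero.

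If they pass only at one hour, add sampling or use the shorter delay, accepting that it no longer tests long-term memory. If they fail both, run uninjected rats alongside them. Should only the injected rats fail, check sections for enlarged ventricles or injection damage. Hold back any untested experimental animals until controls perform, because you can't detect a deficit against a baseline at chance.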